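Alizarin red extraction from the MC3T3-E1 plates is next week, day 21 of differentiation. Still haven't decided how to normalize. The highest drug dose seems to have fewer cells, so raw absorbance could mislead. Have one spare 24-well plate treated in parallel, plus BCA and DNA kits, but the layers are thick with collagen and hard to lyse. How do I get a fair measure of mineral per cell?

Normalize to DNA from the spare plate, since collagen inflates BCA readings independently of cell number.

On day 21, rinse the unfixed wells with PBS, freeze and thaw, then scrape each layer into a tube. Digest overnight at 60°C in 0.5 mL papain (125 µg/mL in 100 mM phosphate, 5 mM cysteine and 10 mM EDTA, pH 6.5). Proteinase K with EDTA at 56°C also works. Spin, dilute at least tenfold, and assay against standards in matching buffer. Mineral binds DNA, so spike an aliquot to check recovery and add more EDTA if grit remains.

Divide alizarin per well by each dose's mean DNA, and report both measurements alongside the ratio. Sparse cultures mineralize disproportionately poorly, so a drop confined to the top dose could still reflect toxicity.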